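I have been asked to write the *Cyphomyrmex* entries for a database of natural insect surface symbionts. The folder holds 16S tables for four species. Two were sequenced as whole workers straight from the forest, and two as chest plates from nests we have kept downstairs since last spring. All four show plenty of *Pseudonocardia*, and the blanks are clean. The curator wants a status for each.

Entering "present" four times would claim four natural cuticular associations when I have established none. The ants downstairs could have picked up the bacterium here, probably because their glands feed newcomers too. That would be real colonization, with plentiful reads and clean blanks. *Acromyrmex* keeps its native strains for years, but I cannot borrow that fact for *Cyphomyrmex*. The forest extracts include guts, where several attine lineages hold *Pseudonocardia* that falls in the same 97% cluster as the surface kind. For today, all four entries are unknown.

What would settle them? I need separate columns for cuticular *Pseudonocardia*, gut *Pseudonocardia* and cuticular Actinobacteria, since a white coating cannot name a genus. Above all, I need workers from several colonies preserved at the nest, both newly emerged ants and foragers, because loads shift with age. I will sequence their propleural plates and guts separately and skip culturing, which could magnify a rare strain. Meanwhile, I can check published reports for time in captivity, tissue, detection method and colony numbers.

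Consistently positive wild cuticles will earn "present". Well-sampled negative ones will earn "absent", with any positives downstairs noted as probable laboratory acquisition. I will weigh faint signals against blanks and a known field carrier, without demanding dominance, as Actinobacteria usually make up under a quarter of field reads. If all n independent colonies are negative and detection is reliable, the 95% upper bound on prevalence is 1 − 0.05^(1/n). Five colonies would still allow about 45%.

Then I will see whether conflicts vanish under stricter criteria, and redo the scoring with rarefied and unrarefied counts and with sporadic carriers coded each way. Acquisition rates are unknown, so I will resample the new colonies after rearing. Each absence will name the population and body site it covers.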